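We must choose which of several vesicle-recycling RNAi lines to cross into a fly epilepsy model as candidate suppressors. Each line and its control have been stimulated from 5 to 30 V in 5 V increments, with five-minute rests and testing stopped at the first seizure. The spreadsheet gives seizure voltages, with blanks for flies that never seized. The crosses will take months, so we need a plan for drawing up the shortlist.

We will postpone ranking until candidates have been tested from a higher starting voltage. Unsuccessful weak trains can apparently protect flies for longer than these rests, depending on genotype. Treating blanks as thresholds above 30 V could therefore select lines whose resistance develops during testing. The evidence is limited, so each line needs its own check.

**Allocation.** Fresh flies from every candidate and matched control will be randomized between the original schedule and a 20, 25, 30 V schedule. A pilot will confirm that 20 V sits well above typical responder thresholds. Giant fiber responses will verify that non-seizing preparations still work.

**Analysis.** The primary outcome will be the fraction seizing, compared with controls by Fisher's exact test under each schedule. Low-start seizure voltages will be reported separately as describing responders only.

**Selection.** Lines resistant under both schedules will be crossed first. Lines resistant only after a low start will be set aside as possibly history dependent. Ambiguous lines will receive more testing, since twenty flies per group reveals only large schedule effects.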